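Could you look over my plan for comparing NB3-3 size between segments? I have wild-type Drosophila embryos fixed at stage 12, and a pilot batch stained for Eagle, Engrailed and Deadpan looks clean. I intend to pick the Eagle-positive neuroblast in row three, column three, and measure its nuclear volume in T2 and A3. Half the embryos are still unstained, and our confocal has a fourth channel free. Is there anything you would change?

Put Msh in the fourth channel, and measure the neuroblast that is Eagle-positive but negative for both Engrailed and Msh. That cell is NB3-3.

Your positional rule works in A3, which has four Eagle-positive cells per side, counting the NB6-4 glioblast. T2 has five. The extra one, provisionally called NB3-4, occupies row three, column three, with NB3-3 one place further laterally. You would therefore be comparing two different neuroblasts, and your pilot markers cannot tell them apart.

In the new batch, first set aside the posterior, Engrailed-positive NB6-4 and NB7-3. Three Eagle-positive neuroblasts should remain in T2 and two in A3. Find the one without Msh, then check its neighbours. Msh-positive NB2-4 should lie anterolaterally in both segments, while Msh-positive NB3-4 should lie immediately medially in T2 alone.

Evidence for the fifth cell is still limited, so score some embryos by hand to learn how often you can resolve it. Wherever T2 shows only four, look for a missed cell or merged nuclei before accepting a volume.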